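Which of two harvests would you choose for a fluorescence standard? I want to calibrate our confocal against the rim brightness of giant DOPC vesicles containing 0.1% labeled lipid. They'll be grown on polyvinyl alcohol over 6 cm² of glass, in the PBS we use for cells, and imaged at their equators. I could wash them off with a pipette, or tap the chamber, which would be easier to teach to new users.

Both options remove things from the surface they formed on, so the choice turns on their condition just beforehand. A change of medium can leave a product as large as ever while altering how it is attached and how closely it is packed. A knock that ordinarily scatters individuals may then detach a whole patch.

This happens with DOPC. Tapping suits low-salt buffer, where the vesicles are already closed and separate. In PBS they are hemispheres crowded together on the film, and they come off as dense clusters. An effect of salt on stiffness and bilayer spacing is one unproven explanation. Wherever two rims touch, your microscope will see two bilayers as one, making the standard too bright and your estimates of dye density in cells too low.

Choose the pipette, and keep the lipid scarce enough for vesicles to grow apart. For 6 cm², about 8 µl of a 1 mg/ml solution is a reasonable first try, though the evidence for that load is only qualitative. Spread it evenly, give it at least two hours under vacuum, and swell for about an hour. Then ease 200 µl of buffer up and down just above the surface, and transfer with a cut tip to beta-casein-treated glass. Teach your users never to tap or sonicate these preparations, and to cut the lipid further if they see touching rings after transfer.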